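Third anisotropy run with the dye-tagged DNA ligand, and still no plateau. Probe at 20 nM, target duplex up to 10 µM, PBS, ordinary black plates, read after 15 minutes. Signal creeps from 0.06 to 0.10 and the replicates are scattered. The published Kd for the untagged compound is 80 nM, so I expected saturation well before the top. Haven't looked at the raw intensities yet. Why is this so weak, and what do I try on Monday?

My first suspicion is that the probe is sticking to the plate, leaving too little signal for reliable anisotropy. Check your existing total intensities (parallel plus twice the G-corrected perpendicular), which should be at least ten times the buffer blank.

- Low or erratic intensity suggests adsorption or poor reader settings. Use nonbinding plates with 0.01% Tween 20, spin out bubbles and reset the gain.
- Intensity that changes with DNA suggests quenching, enhancement or background. Subtract DNA-only blanks, and if a saturable change remains, fit that.
- Bright, steady intensity suggests the tag weakens binding, the dye swivels freely when bound, or free dye dominates. Check purity by HPLC before trying another linker or attachment point.

On Monday, compare old and new plate conditions using 20 nM probe and a threefold DNA series from 10 µM to about 1 nM, in triplicate. Read at 15 and 60 minutes to check equilibration. Include a series in the published buffer, since the salt in PBS can substantially weaken a cationic ligand, and a nontarget duplex to see whether the creep is nonspecific.

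If it stays flat, compare tagged and untagged compounds by UV melting. If only the untagged one stabilizes the duplex, blame the tag. If both do, change the readout, and if neither does, check your annealing and binding site.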